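A faint stain for the sugar structure Core 1 can persist on human cells that lack COSMC, the chaperone supposedly essential for making it. A relative, COSMC2, probably does a little of the same work, so the knockout cannot be assumed to be a true zero.

Similarly, removing a methyl group from DNA, by changing thymine to uracil, may barely weaken a protein's binding although the group matters. The complex probably settles into another arrangement. Both experiments assume that nothing fills the gap left by the missing part.

**Exercise**

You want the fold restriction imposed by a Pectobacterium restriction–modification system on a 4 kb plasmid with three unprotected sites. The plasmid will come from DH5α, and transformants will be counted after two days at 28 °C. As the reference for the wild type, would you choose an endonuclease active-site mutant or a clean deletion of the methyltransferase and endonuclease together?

**Solution**

The reference is meant to show transformation with one obstacle gone and nothing in its place. Like staining or affinity, however, colony number cannot reveal a stand-in. Here the candidate is a methylation-dependent nuclease, normally repressed, that appears when the methyltransferase is lost. It would cut Dcm-methylated plasmid in the reference alone, shrinking the ratio, perhaps to one. This need not occur in every strain, but neither sequencing nor healthy growth excludes it.

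Choose the active-site mutant, because it preserves methylation. Divide its transformants per microgram by the wild type's, and confirm that the ratio approaches one with plasmid isolated from the wild type. To assess the clean deletion, transform it with plasmid from itself, the wild type and DH5α. If it favours its own, supply the methyltransferase during competent-cell growth. Relative to an empty vector, this should raise yields from the other two sources only.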